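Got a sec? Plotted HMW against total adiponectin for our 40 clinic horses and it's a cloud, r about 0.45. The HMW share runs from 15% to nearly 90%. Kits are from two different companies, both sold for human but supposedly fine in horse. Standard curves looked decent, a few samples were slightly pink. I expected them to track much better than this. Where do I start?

Start with a dilution series of horse samples in both kits. My bet is that at least one isn't measuring equine adiponectin properly, and good standard curves only show that the kits recognise their own calibrators.

1. Check for poor cross-reactivity or matrix interference. Take four unhaemolysed samples, including high and low HMW shares, and run four twofold dilutions of each. Corrected concentrations should agree within about 20%. If they only agree at higher dilutions, work there. If they never do, or barely exceed the blank, drop that kit.

2. Look for range and plate effects. Mark your plot by plate and flag readings near either end of the curve, since ratios magnify those errors. Rerun the oddest together, keeping any digestion or pretreatment step tightly timed.

3. Replot without the pink samples. It takes a minute, though slight haemolysis in a few is unlikely to explain the whole cloud.

4. Look at the spread. If your horses have similar concentrations, ordinary assay noise will pull r down.

5. If any samples were drawn after an in-feed oral glucose test, use those horses' pre-meal plasma in both kits or resample at rest. The glucose meal can raise HMW while total appears to stay steady, which could add some scatter.

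Even if both kits pass, don't treat the share as a true percentage, because their calibrators differ. That would shift all the ratios, but wouldn't cause the scatter.

If they still disagree, compare a few samples by nonreducing, unheated Western blot, or switch to an assay with published equine validation.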